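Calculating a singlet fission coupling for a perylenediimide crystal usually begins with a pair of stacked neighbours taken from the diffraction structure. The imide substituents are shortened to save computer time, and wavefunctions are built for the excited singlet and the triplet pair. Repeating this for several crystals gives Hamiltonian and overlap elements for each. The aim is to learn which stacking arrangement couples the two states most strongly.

Let i denote the singlet and f the triplet pair, each separately mixed with both charge-transfer configurations. Symmetrically orthogonalising them gives

V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²),

where H is the Hamiltonian and S the overlap. Evaluate this for both exciton combinations.

Now consider what shortening a substituent changes. The frontier orbitals have nodes at nitrogen, so excitation energies scarcely respond. But H_if and S_if depend on orbital tails between the molecules, which nearby atoms can perturb. Sliding one core about 3 Å lengthwise and only about 0.4 Å sideways brings chain hydrogens over its partner's active carbons. Expect V to shift in either direction, by up to roughly twofold.

It follows that hydrogen and methyl caps can agree and both be wrong, since neither supplies those atoms. No common scale factor can repair the ranking.

The model must therefore include the chain through its contacting atoms, with ethyl as the minimum, in the crystal geometry. This explanation is inferred from geometry in few packings, so verify each contacting dimer against its full substituent at one affordable level. Lengthen the cap until V agrees, and trust only rankings well outside the leftover error.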